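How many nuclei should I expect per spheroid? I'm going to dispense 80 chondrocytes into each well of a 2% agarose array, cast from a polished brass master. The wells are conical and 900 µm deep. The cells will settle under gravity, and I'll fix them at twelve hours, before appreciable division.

Predicting that count from the dose assumes that everything completes the trip down a molded slope. Soft materials can tear as they part from hard ones, and small objects lodge in the tears without needing to adhere. If your cones are scuffed when the brass comes out, some chondrocytes will stop partway. The others can still form a tidy ball, which you would wrongly call an 80-cell spheroid.

So expect 80 at most. On limited evidence, demolded agarose can retain 10–50% of the cells, mostly for days, even with a polished master. Finding 40 to 70 wouldn't surprise me, but your own figure has to be measured. Count ten or so test dispenses, then focus through several wells per batch, top to bottom, just before fixing. Deduct the stranded cells from the delivered count, compare the remainder with your nuclear counts, and report it separately from the number seeded.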